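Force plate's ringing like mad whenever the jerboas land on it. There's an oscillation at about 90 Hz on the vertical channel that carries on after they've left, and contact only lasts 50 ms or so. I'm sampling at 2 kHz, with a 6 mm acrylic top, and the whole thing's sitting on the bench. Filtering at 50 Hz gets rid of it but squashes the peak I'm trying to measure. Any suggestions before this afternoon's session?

That's most likely the plate resonating, and 90 Hz is too close to a 50 ms landing to filter out cleanly. Tap the top, then repeat with the plate on a concrete floor. If the ringing changes substantially, the bench is contributing, so work on the floor or a heavy slab.

Otherwise, tighten the mounts, check for rocking, and replace the acrylic with something smaller, lighter and stiffer, such as honeycomb panel or carbon-faced foam. Aim for 300 Hz or more, then recalibrate. If taping on extra mass lowers the frequency but stiffening doesn't raise it, the sensors are probably the soft part.

If time runs out, record unfiltered at 2 kHz and save several taps at the landing spot. Their frequency and decay let you inverse-filter afterwards, though the peaks will be approximate.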